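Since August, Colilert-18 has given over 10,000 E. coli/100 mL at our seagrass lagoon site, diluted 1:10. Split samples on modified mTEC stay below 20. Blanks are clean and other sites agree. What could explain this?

These are most likely false positives from marine bacteria, such as Vibrio, which can turn wells yellow and fluorescent even at 1:10. Enzymes from seagrass or algae can also do this. Injured E. coli missed by mTEC are unlikely to explain a 500-fold gap.

Streak about ten fluorescent wells onto MacConkey and TCBS agar and identify the isolates. If E. coli is absent, trust the mTEC. If it's there, check your mTEC recovery. Also run a 0.2 µm filtrate in Colilert, where fluorescence would point to dissolved enzymes or, if present before incubation, background fluorescence.

Next time, sample clear of plant debris and add a 1:100 dilution in sterile deionized water. If the disagreement persists, use modified mTEC for this site and flag its Colilert results since August as suspect.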